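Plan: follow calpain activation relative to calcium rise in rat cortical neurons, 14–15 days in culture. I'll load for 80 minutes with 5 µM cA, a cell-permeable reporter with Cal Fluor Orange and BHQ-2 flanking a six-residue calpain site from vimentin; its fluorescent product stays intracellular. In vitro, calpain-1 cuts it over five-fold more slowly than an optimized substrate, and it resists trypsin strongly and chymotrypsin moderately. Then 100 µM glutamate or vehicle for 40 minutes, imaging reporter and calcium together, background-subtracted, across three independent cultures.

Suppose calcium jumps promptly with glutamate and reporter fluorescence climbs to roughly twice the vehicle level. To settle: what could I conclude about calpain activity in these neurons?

The fluorescence reports separation of dye from quencher, whichever enzyme makes the cut. The main question is therefore whether calpain dominates cleavage inside a neuron. Resistance to trypsin and partial resistance to chymotrypsin say little about cathepsins, the proteasome or other cellular peptidases. Because calpain-1 cuts this sequence slowly, even modest competing activity could supply much of the signal. Vehicle accounts for basal cleavage, but glutamate also changes pH, ATP and lysosomal integrity, so that background need not stay constant. A preceding calcium rise fits calpain activation, but it drives these other changes too.

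The retained product also accumulates, including during the 80 minutes of loading. Twice the fluorescence therefore does not mean twice the activity, and the change in cleavage rate could be considerably larger.

The supported conclusion is that glutamate raises calcium and probably increases reporter cleavage. Calpain may well contribute, but its share and timing cannot be assigned from these data. That requires comparing fluorescence slopes with and without calpain inhibition, ideally using calpastatin or calpain knockdown, since common peptide aldehyde inhibitors also block cathepsins. The calcium response should remain intact, and calpain-specific spectrin fragments would provide independent confirmation.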